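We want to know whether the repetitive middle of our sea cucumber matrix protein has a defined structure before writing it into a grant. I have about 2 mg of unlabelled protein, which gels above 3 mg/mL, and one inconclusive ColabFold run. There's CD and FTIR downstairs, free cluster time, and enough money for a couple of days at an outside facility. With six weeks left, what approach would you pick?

I'd start with CD and FTIR now and spend the outside money on SEC-SAXS. Together they show whether there is regular secondary structure and whether the chain is compact, which is enough for a grant. Request a mail-in slot today, since scheduling is your main risk.

- In week one, use about 0.2 mg for CD at 0.1 to 0.2 mg/mL in a 1 mm cell, in 10 mM phosphate with sodium fluoride if it needs salt. Scan from 190 to 260 nm, then heat from 5 to 90 °C and cool again. A cooperative, reversible transition supports a fold, while a minimum near 198 nm with gradual change suggests disorder or polyproline II. If the repeats are collagen-like, look for a positive band near 222 nm that melts sharply.
- In week two, use about 0.3 mg for ATR-FTIR, including a deliberately gelled sample. A band growing near 1620 cm⁻¹ suggests intermolecular beta sheet. Keep samples hydrated, ideally in D2O, since drying can create sheets.
- Alongside these, check your ColabFold coverage plot. Its default MMseqs2 search can leave low-complexity repeats almost unaligned, so they come out as coil. If the middle is thinly covered, search it unmasked with Jackhmmer against UniRef90, small BFD and MGnify, and use the merged alignment if it is deeper. Then predict the middle alone, with different repeat counts, several seeds and two or three copies. Agreement gives you a hypothesis to test, even at modest confidence, though AlphaFold2 can invent solenoids for repeats. I'd skip long folding simulations, which are unlikely to converge.
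- By week four, send about 0.6 mg for SAXS at around 2 mg/mL, spun and with matched buffer. The Kratky plot distinguishes compact from flexible chains. Column dilution may leave a weak signal, so ask about a batch series at 0.5 to 2 mg/mL too.

If your sample is full length, the ends contribute to all these measurements. Limited proteolysis of about 0.1 mg, followed by mass spectrometry, can locate a protected middle, provided it contains cleavage sites. That is also my fallback if beam time falls through. Unlabelled protein and gelling make detailed NMR a poor bet.

Keep the remainder in reserve. If the middle looks disordered in solution but ordered in the gel, structure formed on assembly makes a strong aim.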